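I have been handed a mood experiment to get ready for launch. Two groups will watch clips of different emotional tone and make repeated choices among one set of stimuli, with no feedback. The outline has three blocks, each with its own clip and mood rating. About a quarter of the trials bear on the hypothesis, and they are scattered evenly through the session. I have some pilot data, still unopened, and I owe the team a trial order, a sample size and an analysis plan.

The even scattering catches my eye, because it counts on the third clip changing behavior as much as the first. I could get convincing ratings throughout and still lose a third to a half of the choice effect as it fades across blocks.

My biggest decision, then, is to pack the hypothesis trials into block one, keeping only indispensable fillers there. Any overflow will start block two. Secondary trials move back, and I must warn the team that these may understate mood effects.

For the sample size, I need the pooled effect relative to the first block, R = Σ w_b × λ^(b−1), with w_b the share of hypothesis trials in block b and λ the fraction surviving from block to block. The number of people required goes roughly as 1/R². The outline would about triple it if λ were 0.45 and nearly double it at 0.7. I will show both cases.

Would extra, later trials still be useful? They would steady each person's estimate but weaken the average effect. From the pilot I can estimate the mean choice proportion p and the within-group variance of true proportions τ². For each candidate schedule with n hypothesis trials, I will calculate R/√(τ² + p(1−p)/n) and take the highest.

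I will preregister the first-block group difference as primary. If the trials span blocks, I will counterbalance items and use mixed-effects logistic regression with group, block and their interaction. Numbering blocks from zero makes the group coefficient the initial effect. Any computational model gets its mood effect multiplied by λ^(b−1), with the fit compared against λ = 1.

I should not treat the fading as settled, since the evidence is slim and the schedule advice rests on calculation. I will plot choice differences by block and by position within blocks, starting with the pilot. Blocks longer than 32 trials need their own piloting. I would keep the even spread if choices show a stable effect or the team wants the time course.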